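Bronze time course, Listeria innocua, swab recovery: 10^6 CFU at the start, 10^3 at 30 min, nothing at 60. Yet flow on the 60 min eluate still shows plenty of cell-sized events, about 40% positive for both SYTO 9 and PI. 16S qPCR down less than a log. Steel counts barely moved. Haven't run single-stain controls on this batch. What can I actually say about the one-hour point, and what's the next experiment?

You can say that no culturable Listeria were recovered by swabbing at 60 minutes, while counts on steel held up. Report it as below your detection limit, which would mean more than a 4 log reduction if that limit is 100 CFU per coupon. That proves neither death nor a viable but nonculturable state. On copper, direct contact plating can give a hundredfold or more colonies than swabbing, probably because injured cells recover on gel but die during rubbing and vortexing. That needs checking for your strain and bronze.

The qPCR argues against simple failure to swab the cells off, but dead cells still yield short amplicons. Double positives usually indicate damaged membranes, which would fit injury, but spillover can look the same, so don't quote the 40% without single stains. Some events may also be corrosion particles, and flow can't resolve a few survivors among that many damaged cells.

Next, I'd repeat at 0, 30, 45, 60 and 120 minutes, with three coupons of each metal per method, ideally on three days. Press hydrated Petrifilm or contact plates onto one set, including lower inocula so that steel and early points are countable. Swab equal areas of the other into a neutraliser such as D/E broth, because copper carryover can keep killing after sampling. Verify that by spiking about 100 CFU into eluate from uninoculated bronze and comparing recovery with plain neutraliser.

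Split each eluate. Filter a large measured share and culture on TSA with yeast extract and 0.1% pyruvate, alongside your usual medium and the contact medium, for up to five days at 30 °C. Enrich another share in BHI, enrich an unswabbed coupon too, and streak to confirm any growth. Wash the remainder into filtered saline for flow, with unstained, single-stained, live, killed and mixed controls, plus a stained cell-free bronze eluate. Include killed cells in bronze eluate, since copper can quench fluorescence.

Calculate log reductions separately for each method. A much larger contact excess on bronze than on steel would suggest injured survivors that swabbing loses. Extra colonies with pyruvate would also indicate sublethal injury, while growth only in enrichment could be either injured cells or a few ordinary survivors. If everything stays negative, contact plates included, and the neutraliser checks out, you can reasonably call it bactericidal to your detection limit. I'd only pursue metabolic assays if a convincing membrane-intact population remains.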